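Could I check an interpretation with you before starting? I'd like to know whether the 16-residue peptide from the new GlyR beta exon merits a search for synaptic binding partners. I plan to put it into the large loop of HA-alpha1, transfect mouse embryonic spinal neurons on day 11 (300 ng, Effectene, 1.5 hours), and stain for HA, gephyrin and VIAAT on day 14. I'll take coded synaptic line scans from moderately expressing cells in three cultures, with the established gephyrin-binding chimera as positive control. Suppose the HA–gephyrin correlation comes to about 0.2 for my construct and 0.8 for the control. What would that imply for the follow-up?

The control at 0.8 would tell you that the neurons have usable gephyrin clusters, that three days of expression is enough, and that your line scans can detect targeting. Against that, 0.2 is what I'd expect from a mostly diffuse receptor that overlaps synapses here and there.

Could HA-alpha1 be reaching synapses on its own, perhaps by assembling with endogenous beta subunits? It might, a little, and that would matter if your construct scored high and you wanted to credit the insert. But any such contribution pushes the correlation up. It could account for some or all of your 0.2, leaving even less for the peptide, and it can't explain away the gap to the control. Coded scans of moderate expressers across three cultures make that a fair comparison.

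So the reading would be that these 16 residues are not enough to drive appreciable targeting to gephyrin-positive synapses in this carrier. That would give you no reason to launch a search for synaptic binding partners, and I'd put the effort elsewhere.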